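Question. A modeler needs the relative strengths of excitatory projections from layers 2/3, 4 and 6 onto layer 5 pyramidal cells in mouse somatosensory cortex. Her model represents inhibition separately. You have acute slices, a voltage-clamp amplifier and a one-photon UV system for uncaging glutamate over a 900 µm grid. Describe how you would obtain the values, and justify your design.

Model answer. The task is to isolate one component using a probe that activates two opposing ones. In any such measurement, the faster component can cut the slower one short. If it does so more in some places than others, even relative values are distorted.

A flash releases glutamate onto both excitatory neurons and parvalbumin (PV) interneurons. The latter reach threshold sooner and probably deny some presynaptic cells their spikes. The resulting weights are too low by a layer-dependent amount. The model would also count inhibition twice, once explicitly and once inside its supposedly excitatory weights.

The design should suspend PV firing around each flash, which reveals hidden input without the epileptiform discharges of GABA-A blockade. Express Cre-dependent halorhodopsin in PV-Cre mice for 2–4 weeks. Expression spreads only 0.5–1 mm, so verify coverage of this large grid. Turn on full-field 593 nm light 7 ms before the flash and leave it on until 60 ms afterward, using enough to eliminate evoked spikes in labeled cells. Record near chloride reversal, with and without yellow light. Sum EPSCs starting 3–25 ms after the flash and subtract the expected spontaneous input. Give the modeler the silenced values, marked as lower bounds, together with each layer's silenced-to-control ratio.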